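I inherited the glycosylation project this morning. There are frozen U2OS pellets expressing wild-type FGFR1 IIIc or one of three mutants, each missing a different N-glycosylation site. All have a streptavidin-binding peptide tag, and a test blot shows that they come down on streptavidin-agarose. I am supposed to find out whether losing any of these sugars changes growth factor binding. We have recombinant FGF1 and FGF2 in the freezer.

The decision that matters most is which tube I thaw. FGF1 is less basic, so I would expect it to be cleaner, yet it can bind strongly to this resin with no receptor present. Boiling would release that material into every lane and make the mutants resemble wild type. I will use FGF2.

Once the receptors are captured and washed, each sample gets 5 µg FGF2 for an hour at 4°C, as does an equal volume of empty resin. I will wash with lysis buffer containing 0.3% Nonidet P-40 and then PBS, elute in Laemmli buffer and probe for FGF2 and FGFR1.

The FGF1 problem is only thinly documented, and I should not assume FGF2 is clean on our beads either. The empty lane must be much fainter than wild type before I calculate binding as (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1.

If all four look alike, I will lower the dose before claiming equal affinity, because this much ligand could saturate them all.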